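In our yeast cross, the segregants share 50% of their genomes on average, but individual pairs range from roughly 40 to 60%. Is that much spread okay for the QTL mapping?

Yes, that spread is just what you'd expect. Segregants inherit long parental blocks, and with 16 chromosomes and roughly 90 crossovers per meiosis in budding yeast, pairwise sharing has a standard deviation of around five percentage points. Most pairs should therefore fall between 40 and 60%, and a large panel will have some beyond that.

The variation is useful, too, because it lets you estimate additive heritability by asking whether more similar segregants have more similar phenotypes.

Keep them all and go ahead with the mapping. A standard scan in R/qtl, with 1,000 permutations to set a 5% genome-wide threshold, is fine for a single cross. If you prefer a mixed model, use R/qtl2 with kinship calculated leaving out the chromosome being tested, so the correction doesn't absorb the signal. Once you find a large QTL, add it as a covariate and scan again, which often brings out smaller ones.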